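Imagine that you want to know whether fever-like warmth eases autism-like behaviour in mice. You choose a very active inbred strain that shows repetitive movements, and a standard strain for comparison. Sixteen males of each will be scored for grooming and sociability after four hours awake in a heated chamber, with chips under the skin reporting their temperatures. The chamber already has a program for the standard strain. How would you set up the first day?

Start cool, because strains can differ enormously. C58/J males reach 39.5 °C with the chamber at 33.5 °C. Give them the 38.5 °C that suits C57BL/6J and they can break 40 °C, although they are cooler at rest. You might suspect all that running, but that's a hunch. So agree a removal temperature with your vet, and watch two or three active mice beside standard ones, about five degrees below your program. Go up only if they stall below target. If they run hot, make their own lower setting your first try, and confirm it for four hours before scoring behaviour.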